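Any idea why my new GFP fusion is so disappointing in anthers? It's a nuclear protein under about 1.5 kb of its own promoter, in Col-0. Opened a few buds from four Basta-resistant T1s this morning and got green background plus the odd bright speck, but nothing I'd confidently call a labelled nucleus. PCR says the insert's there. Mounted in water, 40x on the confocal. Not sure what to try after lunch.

My best bet is that anther autofluorescence is hiding a weak signal. The wall and pollen coat both glow, and native promoters are often modest. After lunch, I'd put untransformed Col-0 beside your T1s at identical settings and work through these causes.

1. Background may be swamping the GFP. Dissect the anthers and squash gently to release the cells, using 7 to 10% sucrose, since water can burst them. Excite at 488 nm, collect about 500 to 530 nm, open the pinhole to 1.5 to 2 Airy units and use line averaging. Specks that also appear in Col-0 or glow broadly into the red are probably autofluorescence. To locate nuclei, stain a second prep with 1 µg/mL DAPI and 0.1% Triton X-100, and image promptly.

2. You may have missed the stage. Work through one inflorescence in size order, from roughly 0.3 mm buds to opening flowers. Meiosis falls around 0.3 to 0.5 mm, and those young anthers have no exine to contend with. However, meiocytes, tetrads and young microspores can each carry one green autofluorescent dot, which might explain some of your specks. It isn't seen everywhere, so check Col-0 buds of the same stage before taking a dot for GFP.

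3. These four insertions may express poorly. PCR only shows that the DNA is there, and T1s vary widely, so screen 15 to 20 if you can. If your protein is made in pollen, expect about half the grains to be labelled in a plant with one insertion locus, giving you a handy internal control.

4. The construct may be at fault. Recheck the sequence for the reading frame and a leftover stop codon before GFP. The 1.5 kb could also lack regulatory elements.

The quickest way to separate these is to image another tissue where the gene is expressed, ideally T2 root tips once you have seed. Clear nuclei there point to anther staging or optics. If everything is dark, run RT-PCR on DNase-treated bud RNA. No transcript argues for more lines or a longer genomic fragment with introns, while transcript without fluorescence argues for moving the tag or trying mNeonGreen.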